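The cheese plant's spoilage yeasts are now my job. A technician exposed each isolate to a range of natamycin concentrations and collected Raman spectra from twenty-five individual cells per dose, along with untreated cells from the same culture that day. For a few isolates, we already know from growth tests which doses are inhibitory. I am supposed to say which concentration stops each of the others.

I should classify cells one at a time, after subtracting their own control mean. I'll fit a radial-kernel support vector machine to untreated and inhibited cells from the known isolates, then find the lowest dose where most cells vote "affected".

My reason is that drugged E. coli can shift both ways along one signature, with some cells staying put, which flattens averages and frustrates linear classifiers. I don't know that yeast does this. I'll look for two-tailed principal component scores and test voting against averaging on days excluded from training.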